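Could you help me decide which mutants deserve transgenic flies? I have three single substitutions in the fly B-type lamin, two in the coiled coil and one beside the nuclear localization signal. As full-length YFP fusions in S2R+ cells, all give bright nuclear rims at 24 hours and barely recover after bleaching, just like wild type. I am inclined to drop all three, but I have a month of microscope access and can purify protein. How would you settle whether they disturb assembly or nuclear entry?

Rim brightness and slow recovery can both come from a lamin's farnesyl anchor, even when the protein polymerizes poorly. Your observations could therefore be the same false negative seen twice. Keep all three candidates until you have seen them unanchored.

Start with the decisive part, which is making a CaaX cysteine-to-serine partner for every construct, wild type included. Transfect all eight into S2R+ cells, with free YFP as a mobility standard, and select cells of similar brightness. Always measure a mutant against wild type with the same anchor status, because blocking farnesylation reduces rim targeting on its own.

Next, image at 24 hours and again at 48 to allow time for nuclear accumulation. Sort roughly 200 cells per construct into nuclear, cytoplasmic or mixed, requiring at least 75% of the fluorescence in one compartment for either of the first two labels.

Then collect separate bleaching curves for rim, nucleoplasm and cytoplasm, keeping comparisons within a compartment. The mobile fraction equals (plateau − postbleach)/(prebleach − postbleach). Estimate diffusion as w²/(4t), where w is the radius of your circular bleach and t is the half-time of recovery.

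Finally, test assembly away from endogenous lamins, which could support a mutant in either background. Purify your candidates, wild type and a known nonpolymerizing control. Hold each at 0.1 mg/ml in physiological buffer for one hour, centrifuge for 20 minutes at 12,000 g, and compare the proportions left soluble. A pellet does not prove filaments, since aggregates also sediment.

Prioritize any mutant that is more soluble, mobile or cytoplasmic than its matched control. A cellular defect found only without farnesylation suggests compensation by the anchor, although cytoplasmic signal cannot separate failed import from failed retention. Little evidence exists on how often masking happens, so your candidates may still look normal after this check.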